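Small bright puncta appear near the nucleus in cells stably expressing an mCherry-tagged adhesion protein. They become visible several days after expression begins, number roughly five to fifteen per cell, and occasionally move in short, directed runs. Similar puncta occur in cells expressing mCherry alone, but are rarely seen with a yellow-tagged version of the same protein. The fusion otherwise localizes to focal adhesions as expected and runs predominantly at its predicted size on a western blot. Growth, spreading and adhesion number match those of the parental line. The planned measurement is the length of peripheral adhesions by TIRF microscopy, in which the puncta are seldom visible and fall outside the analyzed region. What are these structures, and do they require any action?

These are almost certainly lysosomes containing accumulated mCherry, and they require no action for the planned measurement.

Cytoplasmic protein is continually delivered to lysosomes by autophagy. Because mCherry resists lysosomal proteases and has a low pKa, it remains fluorescent there long after its fusion partner has been degraded. Yellow proteins are quenched at lysosomal pH, so the same turnover is largely invisible with that tag. Gradual accumulation explains the delay of several days, and transport along microtubules explains the perinuclear position and directed runs. Their presence with mCherry alone shows that they do not depend on the adhesion protein.

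The relevant controls are already in hand: the fusion localizes correctly, is mostly full length, and leaves growth, spreading and adhesion number unchanged. Proceed with the TIRF measurements, using the same peripheral region and segmentation criteria across conditions. If an occasional punctum enters that region, its round shape and rapid movement will distinguish it from an adhesion. Calculate any automatic threshold within the analyzed region, so that a bright spot elsewhere cannot shift it.

The puncta would matter mainly if you later used whole-cell fluorescence to estimate expression, or studied the protein's trafficking or degradation, because some red signal would come from the cleaved tag. The yellow version would be the better choice for those measurements. Should a reviewer ask for identification, about 50 nM LysoTracker Deep Red for 30 minutes, followed by live imaging, should show overlap. Otherwise, a sentence in the methods is sufficient.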